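Whatever you fasten to a protein can get in the way of its normal contacts. Put a fluorescent tag on a fission yeast spindle motor, which helps organise chromosome separation, and growth and spore counts may look fine. Yet spindles can go wrong in the first meiotic division, possibly because it has less motor activity to spare.

Or tag the tail of a light-driven pump in frog egg cells. Its current can vanish, possibly through obstruction or poor delivery, and return when a targeting leader is added and a trafficking signal is inserted before the tag. In both cases, the construct's defect looks like the protein's nature.

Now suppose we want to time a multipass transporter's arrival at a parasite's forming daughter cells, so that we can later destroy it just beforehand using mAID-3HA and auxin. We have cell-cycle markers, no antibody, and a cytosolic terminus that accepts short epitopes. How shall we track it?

As with the pump, the exact attachment matters, and as with the motors, growth may conceal trouble. Track the degron fusion, and we might decide that the transporter never arrives. We know from one transporter that mAID-3HA can leave most of it near the nucleus while small-tagged versions reach the daughters. The cells grow normally, presumably on the little that gets through.

So make a separate knock-in with only a 1–4 kDa epitope, and read location and timing from that. Compare a matched, untreated degron line at every stage, with endoplasmic reticulum and Golgi markers. Then use the degron for removal, provided that untreated cells behave normally, degradation is efficient and a degron-free copy rescues.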